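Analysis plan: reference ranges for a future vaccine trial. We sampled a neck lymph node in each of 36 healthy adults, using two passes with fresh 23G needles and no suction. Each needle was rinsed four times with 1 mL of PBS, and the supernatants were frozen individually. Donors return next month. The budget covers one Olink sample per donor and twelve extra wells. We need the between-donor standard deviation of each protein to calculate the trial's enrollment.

We will estimate variances from the second needle's first rinse. The initial pass may look cleaner, but its poorer, erratic recovery could inflate variances and therefore enrollment. Rinses will remain unpooled to avoid further dilution.

For six returning donors, we will fill an identical needle with finger-prick blood, rinse it with 1 mL of PBS, and process it identically. Proteins detected only in the aspirate are unlikely to reflect blood carryover.

Because evidence for this choice is thin, six wells will hold first-pass first rinses. We will compare abundance and between-donor correlation across passes before calculating enrollment.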